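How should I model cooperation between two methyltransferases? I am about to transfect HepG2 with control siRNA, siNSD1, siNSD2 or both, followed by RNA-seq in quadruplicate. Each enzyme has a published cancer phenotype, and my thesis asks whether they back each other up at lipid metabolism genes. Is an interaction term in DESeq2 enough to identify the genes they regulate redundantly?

That term can only speak to redundancy if both enzymes are there to remove. HepG2 has barely any NSD1 transcript, around a hundredth of the TBP level or lower. You would probably see little response to siNSD1 and call it compensation, while any interaction could come from off-target activity or noise.

Before booking libraries, find both genes in two control RNA-seq datasets. Compute 1,000,000 × gene value / protein-coding total, compare with TBP, and distrust values under roughly 1. Next, test your own culture by western blot and RT-qPCR, with an expressing line and a no-RT control. Look at the Cts themselves, because percentage knockdown is uninformative near background.

NSD1 knockout phenotypes have been described in HepG2, but nobody has settled whether stock differences, residual protein or artefacts explain them. Keep your design if you see a band of the right size that the siRNA removes. Otherwise, move to cells expressing both enzymes, or restore NSD1 alongside a catalytically dead control and deplete NSD2 in each background. Then fit your interaction.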